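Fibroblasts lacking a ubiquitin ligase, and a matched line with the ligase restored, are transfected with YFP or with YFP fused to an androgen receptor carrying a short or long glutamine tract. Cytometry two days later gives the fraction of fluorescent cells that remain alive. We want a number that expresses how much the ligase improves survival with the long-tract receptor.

Write viability as R × E × P, where R is survival with reagent alone, E is the factor for expressing YFP, and P is the receptor's additional effect. YFP wells measure R × E, so dividing by them leaves only P. Yet faulty proteostasis can lower E, and any rescue of E then cancels.

Therefore measure R in DNA-free wells for each line, and divide every construct by it. YFP yields E, and each receptor yields E × P. Compare these between lines, using YFP as the denominator only if E is near one in both.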